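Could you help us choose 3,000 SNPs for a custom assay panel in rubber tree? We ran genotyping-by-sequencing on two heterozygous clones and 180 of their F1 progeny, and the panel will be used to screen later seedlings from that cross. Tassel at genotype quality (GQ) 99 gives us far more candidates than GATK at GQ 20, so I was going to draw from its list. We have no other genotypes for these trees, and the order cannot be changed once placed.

Sort each caller's entire output into Mendelian classes, and order assays only for sites that segregate properly. A caller that overcalls heterozygotes makes monomorphic sites look like rare-allele SNPs, each of which would waste an assay. GQ 99 does not prevent this, and accuracy at markers shared with GATK would not reveal it. Callers can differ by tens of times in spurious sites, although the evidence is narrow and involves old versions, so measure it in your own files.

1. Drop unrelated or poorly sequenced trees, repetitive regions and sites fixed for the alternative allele. After GQ filtering, require calls in about 80% of trees.

2. With n trees called at a site, calculate heterozygosity as Ho = heterozygotes/n and minor allele frequency as MAF = minor allele copies/(2n).

3. Infer the cross from those values, since the parents themselves may be miscalled.
   - Ho below 0.2 means AA×AA, and every call carrying the minor allele is an error.
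   - Ho of 0.2–0.8 with MAF up to 0.37 means AA×Aa. Errors are minor-allele homozygotes and inconsistent parents.
   - The same Ho with higher MAF means Aa×Aa. Errors are homozygous parents.
   - Ho above 0.8 means AA×aa. Errors are homozygous progeny and heterozygous parents.

4. Repeat over several GQ cutoffs. Taking calls in the two middle classes as yield, plot monomorphic errors and middle-class errors separately against it. Plot AA×aa errors against that class's own calls. Choose the caller and cutoff at matched yield.

5. Shortlist sites with Ho around 0.4–0.6 and consistent parents. This removes most false SNPs whichever caller you choose.

6. Check that the full output has Ho clusters near 0, 0.5 and 1, and that candidate MAF peaks near 0.25 and 0.5. Build a map, confirm that its groups match the chromosomes, and space your assays along it.

These counts cannot detect false heterozygotes in progeny at real markers, so individual genotypes may still be wrong.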